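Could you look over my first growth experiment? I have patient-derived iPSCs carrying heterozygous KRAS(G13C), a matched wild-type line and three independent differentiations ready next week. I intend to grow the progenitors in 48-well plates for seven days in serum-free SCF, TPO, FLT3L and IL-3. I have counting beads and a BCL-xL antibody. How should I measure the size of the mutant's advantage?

Above all, add two arms: SCF plus FLT3L, and the same pair with IL-3. Expect mutants to cycle more and die less than wild type in the first, but to yield fewer cells wherever IL-3 is present. Your cocktail alone would probably show only their disadvantage.

Sort lineage-negative CD34+CD43+ cells and seed equal numbers, so that the mutant's poorer progenitor production does not distort the comparison. On day seven, calculate cells per well as viable events × beads added / bead events. Divide mutant by wild-type yield for each medium and differentiation, and see whether IL-3 takes that ratio below one.

In parallel wells, measure EdU incorporation and Annexin V/7-AAD staining. Leave dying cells in the death analysis, and ask whether division and death together account for your counts. Your antibody cannot settle this, because surviving mutants can be rich in BCL-xL while their population falls behind.

The evidence is narrow, and other groups have had mixed results. Let your own differentiations establish both the direction and the size of the effect.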